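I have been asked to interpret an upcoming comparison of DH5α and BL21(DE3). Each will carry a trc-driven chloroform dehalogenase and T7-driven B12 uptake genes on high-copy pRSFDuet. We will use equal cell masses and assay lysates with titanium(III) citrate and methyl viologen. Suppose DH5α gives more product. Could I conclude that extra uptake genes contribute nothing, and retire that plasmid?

That inference uses a condition where something ought to be off as if it had been removed. Any residual function raises the supposed baseline, making the outcome look independent of the very thing that supports it. Circuit modellers meet this with repressed T7 promoters, which keep producing however much repressor is supplied.

Their leak involves T7 polymerase, and DH5α has none, so I can borrow only the warning. Still, my DH5α cells will hold many copies of the uptake operon, and background transcription may be sufficient. Neither arm actually lacks the helper. I could credit everything to the host and then lose half my activity by retiring the plasmid.

A win for DH5α would therefore show only that it is the better host for this pair, as it can be by severalfold. The helper can roughly double cobalt loading and activity even there. To isolate its contribution, I need DH5α with empty pRSFDuet, given the same 1 µM hydroxocobalamin and overnight induction at 15 °C. If the uptake genes matter, that control should give less product and less cobalt per enzyme. Meanwhile, my default stays trc in DH5α with the helper.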